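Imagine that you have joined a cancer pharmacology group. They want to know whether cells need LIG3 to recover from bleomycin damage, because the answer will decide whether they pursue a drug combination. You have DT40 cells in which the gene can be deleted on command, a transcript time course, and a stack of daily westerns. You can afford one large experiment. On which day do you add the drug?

Most people would wait until the band disappears, and by then the cells would be dying. Apoptosis sets in around day 4, with the band still visible. Ligation activity, however, has largely gone by days 2 to 3. Your opportunity lies in that gap, and you find it by measuring what the enzyme does.

Start with a pilot. Take induced and control samples every day to day 5, with an extra at day 3.5, and count apoptotic cells. Break the cells by three freeze-thaw cycles in hypotonic buffer, then extract with 500 mM KCl, clarify, and dialyze. You need no further purification, because LIG3 does most of the joining in the reaction that follows.

Give 0.5 to 2 µg of extract 50 ng of linear plasmid with cohesive ends, for an hour at 25°C. Your 20 µl reaction contains 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, and 1 mM each of ATP and DTT. Remove the protein and separate the DNA on agarose. Add up circles, dimers, and multimers, then divide by that sum plus the remaining linear substrate. Diluted control extract provides your scale.

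Now challenge the loss. Raising depleted extract from 0.5 to 5 µg should achieve nothing, whereas roughly 5 ng of pure LIG3 should bring joining back. Cross-check by sealing nicks in labeled oligo(dT) annealed to poly(dA).

Then treat and measure repair while activity is lowest and the cells are healthy, typically on days 3 and 3.5, band or no band.

Repair may well look normal, since living cells use LIG4 and LIG1. Disable canonical joining to see the alternative route. To exclude trace LIG3 and early apoptosis, repeat in nulls sustained by another ligase sent to mitochondria.

Finally, this unexplained mismatch rests on one cell system and antibody, and other laboratories' findings vary. Verify the timing yourselves, and validate any new conditions with ligase-deficient extracts.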